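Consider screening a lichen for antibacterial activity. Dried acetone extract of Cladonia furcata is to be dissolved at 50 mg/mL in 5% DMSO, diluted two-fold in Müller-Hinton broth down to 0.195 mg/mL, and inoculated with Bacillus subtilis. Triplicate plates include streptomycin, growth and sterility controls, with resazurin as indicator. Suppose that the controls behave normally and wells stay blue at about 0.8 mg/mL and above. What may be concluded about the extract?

I start with what acetone takes from the lichen: mainly phenolic secondary metabolites and lipids, leaving most polysaccharides and proteins behind. Drying removes the acetone, so I am testing that extracted mixture.

Next it goes into 5% DMSO, where I doubt that all of it dissolves at 50 mg/mL. Some could stay in the tube or precipitate in broth. That could shift the endpoint by a dilution or more, so I would inspect the stock and keep it evenly dispersed. But losses would generally mean that less material was doing the inhibiting, and they would not create activity.

The DMSO travels down the series too. At 0.78 mg/mL, a 64-fold dilution, it is about 0.08%, far too little to stop Bacillus subtilis growing.

Finally, I read resazurin, which active cells reduce to pink resorufin. Could the extract keep a growing culture looking blue? Its own colour should be faint at this dilution, and chemical reduction or strong acidification would move the dye away from blue. An uninoculated extract blank would check this, but false inhibition seems unlikely.

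I would conclude that the extract inhibits B. subtilis under these conditions, with a minimum inhibitory concentration of about 0.78 mg/mL of nominal crude extract, give or take a twofold step. That is modest activity. It does not identify the active compound or establish activity against other species, and showing that the bacteria were killed would require subculturing the blue wells onto extract-free agar.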